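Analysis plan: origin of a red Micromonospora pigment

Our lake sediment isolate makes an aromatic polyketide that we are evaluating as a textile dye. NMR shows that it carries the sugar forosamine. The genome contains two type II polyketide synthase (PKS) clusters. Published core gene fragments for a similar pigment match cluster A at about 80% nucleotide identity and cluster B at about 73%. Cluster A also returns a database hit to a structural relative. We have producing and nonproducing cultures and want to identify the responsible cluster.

We will use these scores only to shortlist candidates. Core genes are conserved across different products and reflect ancestry more than final structure. The producer can therefore score lower on every core gene and lack the hit to a relative.

1. We will search the whole genome by tblastn with the forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. We will look for a full set of complete genes lying together near a glycosyltransferase. Scattered hits at around 30% protein identity will count for little.

2. We will provisionally assign the whole pigment to the cluster holding both this set and a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein). If that is B, our hypothesis will be that B makes both backbone and sugar. We will not keep A as the backbone source because of its score. Cooperation will be considered only if a required function is missing or experiments demand it. If nothing distinguishes the candidates, we will report the origin as unresolved.

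3. We will compare transcripts from both clusters between producing and nonproducing cultures. If expression is silent, we will overexpress SARP family activators in several media alongside empty-vector controls.

4. We will inactivate the ketosynthase of the cluster that tracks production. The pigment must disappear and then return on complementation.

5. We will express that entire cluster in another host, with and without an activator. A negative result may reflect silence and will not establish that a second cluster is needed.

Throughout, LC-MS will also track N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. These derive from mycothiol and are excluded from step 1 because the genes involved can lie elsewhere.

Support for this approach is narrow and results across laboratories are mixed, so anyone using our assignment should first check it against steps 4 and 5.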